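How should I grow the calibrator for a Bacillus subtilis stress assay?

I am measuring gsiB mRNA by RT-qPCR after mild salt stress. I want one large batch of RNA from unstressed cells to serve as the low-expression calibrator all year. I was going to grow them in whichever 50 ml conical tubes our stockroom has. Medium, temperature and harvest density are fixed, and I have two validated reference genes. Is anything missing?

Test the vessel before committing to that batch. In Rhodococcus equi, some plastic tubes lift the normally repressed vapA transcript tens of times above its level in glass. That evidence comes from a single laboratory and the mechanism is unknown, so it may not apply to gsiB. Still, a raised calibrator would shrink every fold change you report, and reference genes would not correct it.

Start in glass, then split three independent starters between glass tubes and several conicals from each available lot. Match shape, fill, cap looseness and shaking as closely as possible. Include a salt-treated glass culture from each starter to show your assay's range. Harvest at one growth phase and stabilize promptly.

For each gene, use Q = A^(unstressed glass Cq − sample Cq), where A is its measured per-cycle amplification factor. Divide gsiB's Q by the geometric mean of your reference Q values.

If a lot agrees with glass within replicate scatter, use it and note its number. Otherwise, use glass. Recheck new lots, even under the same catalog number.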